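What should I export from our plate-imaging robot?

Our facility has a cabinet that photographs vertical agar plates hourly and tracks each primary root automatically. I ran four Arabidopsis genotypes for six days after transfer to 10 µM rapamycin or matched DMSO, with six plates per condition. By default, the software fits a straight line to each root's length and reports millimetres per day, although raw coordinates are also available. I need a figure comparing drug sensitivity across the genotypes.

Most people export the fitted slope, but a single slope blends all six days together, much as a final length does. Rapamycin at 10 µM can stop inhibiting roots on agar within one or two days, conceivably through precipitation. The slope would then mostly describe recovered roots, making sensitive genotypes look nearly unaffected.

Your images already contain what others get by marking plates daily.

1. Export length along each root at transfer and at every 24 hours afterwards. Subtract consecutive values to obtain six daily gains.
2. For genotype g on day d, calculate **R(g,d) = mean gain on rapamycin / mean gain on DMSO**, taking both means from that genotype and day. This allows for differences in vigour and for roots accelerating as they age. Ratios of accumulated length would stay low even after growth had recovered.
3. Draw R against day, treating plates as the replicates for uncertainty. Make this your first panel.
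4. Choose a common window, ideally using a pilot run. Where R returns towards 1, keep only the initial inhibited period, likely the first two days, and give time to recovery as a separate result. Where R drops and stays flat, use that plateau or overall growth.
5. Analyse log growth within the window for a genotype-by-treatment interaction, with plate in the model. Those contrasts make your second panel.

Do not assume recovery before seeing the curves. It rests on little evidence, from wild type on a single medium, and lines overexpressing FKBP12 can show lasting inhibition.

For a confirming run, fix the window beforehand, use fresh, dark-stored plates with equal solvent, and inspect them daily for precipitate that the camera might miss. Raising the dose may merely produce more of it. Include the stable TOR inhibitor AZD-8055, because a rebound confined to rapamycin suggests a problem with that compound and should not be scored as resistance. A series spanning about 0.03–10 µM also lets you compare TOR sensitivity by the concentration that halves growth, although it cannot answer questions about FKBP12.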